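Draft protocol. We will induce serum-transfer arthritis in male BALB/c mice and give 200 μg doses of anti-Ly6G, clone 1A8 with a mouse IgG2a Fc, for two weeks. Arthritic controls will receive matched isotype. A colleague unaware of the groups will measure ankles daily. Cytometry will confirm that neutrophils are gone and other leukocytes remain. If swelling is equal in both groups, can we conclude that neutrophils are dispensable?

Comments. Caliper readings invite observer bias, but your measurer is blinded.

My concern is that the validation asks only what has been lost. Taking one component out of a living system reveals its contribution only if the others stay as they were. If one with overlapping functions expands, it can cover the gap while passing every test of survival.

Here that component could be the monocyte. In mouse skin inflamed with phorbol ester, murinized 1A8 can eliminate neutrophils while raising monocytes in blood and tissue, for unknown reasons. The evidence is thin, and in joints this is only a suspicion. But extra monocytes might sustain the swelling, and you would then dismiss neutrophils that really matter. Equal swelling is interpretable only after you have looked for gains as well as losses.

1. Sample blood at baseline, 24 hours after each dose and just before redosing. Collect ankle tissue at the endpoint.
2. Count neutrophils and monocytes per microliter and per joint, gating without Ly6G, which the injected antibody masks.
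3. Calculate depleted-to-control ratios with confidence intervals. Require sustained neutrophil loss and steady monocytes in both compartments.
4. If monocytes rise, repeat with rat 1A8 and its own arthritic isotype group. Verify that it leaves monocytes unchanged and, since it is less efficient, that it substantially reduces joint neutrophils.
5. In that event, argue against a neutrophil contribution only if swelling is unaffected under both regimens.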